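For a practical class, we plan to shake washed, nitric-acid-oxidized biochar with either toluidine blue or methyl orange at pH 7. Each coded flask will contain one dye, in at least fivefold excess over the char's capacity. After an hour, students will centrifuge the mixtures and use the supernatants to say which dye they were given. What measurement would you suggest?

Most people would worry that the char will leave no dye to see, but your excess prevents that.

The students will, however, be comparing pure references with liquids containing extra dissolved matter, which can distort or diminish a signal. Biochar oxidized this way can leach fragments despite washing, and they seem to bind toluidine blue and push its band about 35 nm redward. No char-only blank repairs that, so a single-wavelength adsorption percentage would probably be too high and would have to be withheld.

That may well happen in your flasks, but to spoil an identification it would have to make one dye resemble the other. Methyl orange absorbs near 465 nm and toluidine blue near 630 nm, a gap more than four times the shift.

Ordinary spectra will do. Have students dilute the supernatant into the instrument's range, scan from 400 to 750 nm against the usual char-only blank, and name the dye whose reference band lies nearest.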